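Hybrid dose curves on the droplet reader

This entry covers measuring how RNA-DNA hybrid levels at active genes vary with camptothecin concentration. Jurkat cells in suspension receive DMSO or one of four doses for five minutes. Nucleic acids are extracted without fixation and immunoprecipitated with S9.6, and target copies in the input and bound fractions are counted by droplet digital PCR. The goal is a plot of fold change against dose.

Most people would first try stopping each tube with SDS as fast as possible. That can flatten the curve. SDS converts drug-trapped topoisomerase I into permanent nicks, which seem to release nearby hybrids during extraction, and higher doses trap more enzyme. Droplets can count only what survives.

1. Pellet gently when exposure ends, remove the drug, and wash in warm PBS. Trapping reverses once camptothecin is gone.
2. Resuspend in drug-free medium at 37°C, allowing about 15 minutes without drug, including spins. This is the essential step, because the enzyme needs time to close its cuts.
3. Lyse the final pellet in SDS/proteinase K at room temperature. Stagger tubes so that all get the same interval, and record it.
4. Add a hybrid-containing spike-in before immunoprecipitation to correct for capture efficiency. Divide target percent input by spike-in percent input, then divide each dose by DMSO.
5. Check the top dose with and without recovery, expecting a larger gain with it. Support for 15 minutes is limited to selected loci in human cancer lines.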